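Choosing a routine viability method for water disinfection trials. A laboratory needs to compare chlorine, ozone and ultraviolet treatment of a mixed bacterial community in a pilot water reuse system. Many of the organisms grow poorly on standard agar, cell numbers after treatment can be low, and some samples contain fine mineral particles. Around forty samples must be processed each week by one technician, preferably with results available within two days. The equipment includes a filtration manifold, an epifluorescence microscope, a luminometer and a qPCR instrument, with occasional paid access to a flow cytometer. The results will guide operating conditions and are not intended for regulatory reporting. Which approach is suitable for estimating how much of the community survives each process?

Use an ATP-based regrowth assay on the luminometer as the common measure. It captures many organisms that fail on agar and works across all three processes. Direct ATP, SYTO 9/PI and PMA-qPCR all overestimate survival after UV, which prevents replication while leaving membranes largely intact.

Quench oxidants with thiosulfate, concentrate 100 to 500 mL on a 0.2 µm filter, and measure cellular ATP for a same-day indication of chlorine and ozone damage. Incubate a parallel portion with tenth-strength R2A broth at about 25 °C in the dark, reading ATP at the start and twice daily for 48 hours. Compare the time taken to reach a set ATP increase with tenfold dilutions of untreated water to estimate survival. Forty samples a week is manageable in two batches.

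Include sterile blanks and ATP spikes, since minerals can suppress the signal. Treat the estimates as comparative, because regrowth favours fast growers and injury lengthens the lag. Keep negative bottles for a week to catch late recovery.

Flow cytometry with SYBR Green I and PI is a useful occasional check on chlorine and ozone, while PMA-qPCR is better when particular organisms matter. If regrowth is too slow, long-amplicon qPCR gives a quicker index of UV damage. Confirm the final operating conditions with a most-probable-number series in liquid medium.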